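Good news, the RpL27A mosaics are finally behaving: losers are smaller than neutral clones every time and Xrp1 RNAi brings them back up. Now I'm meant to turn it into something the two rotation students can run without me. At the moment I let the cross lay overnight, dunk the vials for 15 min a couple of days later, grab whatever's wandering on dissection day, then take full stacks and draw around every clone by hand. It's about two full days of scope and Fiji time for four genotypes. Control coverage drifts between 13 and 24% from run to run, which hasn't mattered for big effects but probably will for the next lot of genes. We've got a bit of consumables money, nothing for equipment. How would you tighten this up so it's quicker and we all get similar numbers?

I'd fix the timing first, since overnight lays and picking wanderers let both larval and clone age vary, then automate the tracing.

1. Collect eggs for four hours at 25°C, after discarding a one-hour prelay. Transfer 30 to 40 first instars per vial to standardise crowding.
2. Heat-shock 48 hours after the collection midpoint, for 15 minutes in a 37°C water bath, with the food fully below the waterline.
3. Dissect a fixed 72 hours later, using one sex and one disc per larva. Minute clones tend to cover less of the pouch in males, so a changing sex mix could explain some of your drift. Teach the students to spot males by their large, clear gonads in the posterior fat body. Pilot this once, shortening the shock if clones merge.
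4. Image 12 to 15 discs per genotype at 20x, 512 by 512 pixels and 2 to 3 µm steps, with saved settings. Spend the money on spacers and consistent mountant.
5. Draw only the pouch, using the folds, and let a Fiji macro blur, threshold and measure clones at a defined depth. Validate it against about 20 of your hand-traced discs and save overlays. Use ilastik, which is free, if thresholding struggles.
6. Include a control RNAi and Xrp1 RNAi every run, since batches vary even within one sex, comparing candidates with that run's control over three runs.

Before handing over, have all three of you score the same ten blinded discs, aiming to agree within two or three percentage points. Put example pouch outlines in a one-page protocol.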